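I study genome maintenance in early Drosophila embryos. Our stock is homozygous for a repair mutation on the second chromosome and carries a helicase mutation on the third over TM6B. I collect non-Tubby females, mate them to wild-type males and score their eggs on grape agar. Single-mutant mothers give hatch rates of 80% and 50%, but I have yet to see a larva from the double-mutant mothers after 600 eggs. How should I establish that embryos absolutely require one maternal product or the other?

Most people would set up bigger cages and count a few thousand more eggs. That sharpens the estimate for females from this stock, but cannot separate their genotype from the history they all share.

The reason to care comes from C. elegans. There, mus-81; him-6 and slx-1; him-6 mothers leave no viable progeny if they come from an nT1-balanced stock, but about 15–20% if they come from an hT2 stock, although the mothers themselves carry neither balancer. This is unexplained, and background differences may play a part. It does not show that TM6B does anything similar, but an absolute claim deserves a second route.

1. Outcross each mutation for at least four generations.
2. Reverse the arrangement, balancing the second-chromosome mutation over CyO and keeping the helicase mutation homozygous. If that stock is too sick, cross unbalanced heterozygotes and identify double-mutant females by genotyping them after egg collection.
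3. Collect first-generation homozygous females from the old and new routes. Mate them to the same male strain, confirm that they have mated, and calculate the fraction of eggs hatching under identical conditions. Include both single mutants.
4. Compare each result with the product of the single-mutant rates, here 0.80 × 0.50 = 0.40. A rate far below 40% supports an interaction, but any reproducible hatching contradicts an absolute requirement.
5. Separately, if the males are fertile, try to maintain a balancer-free double-mutant line for several generations, and verify it by genotyping.
6. Repeat with an independent allele so that a hidden suppressor is a less likely explanation for any survivors.

Should nothing hatch by either route, your conclusion becomes much firmer. Should they conflict, publish both, giving more weight to the one that propagation and the second allele support. Meanwhile, describe the finding as no hatching from females derived from the TM6B stock, with a contribution from the balancer still untested.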